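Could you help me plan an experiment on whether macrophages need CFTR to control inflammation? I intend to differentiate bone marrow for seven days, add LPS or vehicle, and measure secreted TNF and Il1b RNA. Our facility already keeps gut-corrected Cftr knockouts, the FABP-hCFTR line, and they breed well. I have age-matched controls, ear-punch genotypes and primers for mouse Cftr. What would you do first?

Change donors first. Macrophages in that line express the supposedly gut-restricted human CFTR, so a normal response would leave your question unanswered. Whether it restores function is unsettled, but extra mice or transgene-matched controls cannot remove it.

Order Cftr-null animals that carry no rescue construct, and use their wild-type littermates. On day seven, test DNase-treated RNA for the disrupted mouse region and for human CFTR, which your current primers may miss. Include a positive control for each species, and check protein with an antibody recognizing both. Once deficiency is confirmed, run your LPS comparison.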